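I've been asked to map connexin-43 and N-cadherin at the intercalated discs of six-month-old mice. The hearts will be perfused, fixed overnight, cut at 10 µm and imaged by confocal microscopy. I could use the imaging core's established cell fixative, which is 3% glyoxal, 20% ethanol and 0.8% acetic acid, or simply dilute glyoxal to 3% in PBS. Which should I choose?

The first option has a track record, but it was earned on a different kind of specimen. Ingredients travel with a protocol as though all were essential, although what helps in one tissue may cost signal in the next. Each needs its own justification.

Here the inherited extras are acid and ethanol. I couldn't deduce their effect, and the mechanism is unknown, but the limited evidence in mouse heart is against them. At 0.8%, acetic acid lowers N-cadherin signal-to-noise about sixfold, with or without ethanol. Connexin-43 seems to suffer too. I would lose the outline of the discs against which I need to place the gap junctions.

So I'll take plain 3% glyoxal, made from 7.5 mL of 40% stock and 92.5 mL PBS, and record its pH. I'll perfuse the left ventricle with PBS and then fixative, and immerse overnight at 4°C. Connexin-43 should appear beside N-cadherin without completely overlapping it. If a later target stains badly, I'll try acid and ethanol separately on spare hearts, but neither goes into the starting recipe.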